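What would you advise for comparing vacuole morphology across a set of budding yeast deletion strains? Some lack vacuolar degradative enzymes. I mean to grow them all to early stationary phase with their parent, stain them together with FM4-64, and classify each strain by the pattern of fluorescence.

The customary single 0.5 h chase risks having you classify dye that has not reached the vacuole. Reports put delivery substantially later in early stationary phase than in log phase. In early stationary cultures, pep4Δ and atg15Δ lag behind wild type, with many cells incompletely labelled even at 3 h. Your other deletions need checking individually.

Use a 5 min pulse at 2 µM, wash, and wait 3 h. Beside the equally old parent, count each strain's clean rims and its surface or punctate patterns. Classify by fluorescence where nearly all cells are clean, and by transmitted light where they are not.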